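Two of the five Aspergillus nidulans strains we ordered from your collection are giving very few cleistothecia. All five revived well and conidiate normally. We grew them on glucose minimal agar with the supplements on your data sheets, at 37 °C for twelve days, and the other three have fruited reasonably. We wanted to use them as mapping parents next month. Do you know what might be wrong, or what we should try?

Most likely these two need more favourable fruiting conditions, since normal revival and conidiation suggest healthy cultures. Compare their genotypes with the other three, and consider these in order:

- They may carry veA1, a common laboratory allele that reduces and delays fruiting. Use deep plates of about 40 ml, inoculate densely, tape after a day or two and keep them dark for three weeks.
- Supplements that support growth can be insufficient for fruiting, particularly with arginine, tryptophan, histidine, riboflavin or pyrimidine requirements. Try two to five times the listed amount, and supplemented complete medium.
- They may carry a background mutation that lowers fertility, in which case outcrossing or substituting another strain is the fix.

Run normal and increased supplements side by side, taped and untaped, with one good strain as a control. Crush a few cleistothecia at two and three weeks, because a few full of red ascospores are all you need.

I'd also start trial crosses now, pairing each with a fertile strain of different colour and complementary requirements. Poor selfers often cross well, so they may be perfectly usable for mapping. If either gives no hybrids after three weeks, send us its strain number and the markers you need so that we can look into a fresh culture or an alternative.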